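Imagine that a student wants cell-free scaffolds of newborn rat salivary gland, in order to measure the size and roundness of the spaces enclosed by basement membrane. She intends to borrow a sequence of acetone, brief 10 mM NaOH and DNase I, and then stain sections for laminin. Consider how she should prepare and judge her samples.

1. What is the usual approach, and where is it weak?

One normally keeps the alkali mild and accepts surviving laminin as evidence of preservation. However, embryonic and newborn mouse pancreas collapses under this sequence while retaining laminin. Similar damage in her glands would distort both size and roundness.

2. What should she try first?

In young mouse pancreas, prior crosslinking with the carbodiimide EDC preserves shape and basement membranes, and cells remain removable. Neither the damage nor the protection is established in rat salivary gland, so that recipe is her starting point. Before acetone, she should shake pieces for 5 minutes at room temperature in 5 mM EDC in 0.1 M MES, pH 4.7, then rinse with water. Matched pieces should receive MES alone before the same extraction.

3. How should she decide which scaffolds to measure?

She should stain both sets and native gland for laminin, nuclei and E-cadherin, looking for open, continuous outlines without cellular staining. If EDC gives the closer match to native structure and the cells are gone, she should adopt it.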